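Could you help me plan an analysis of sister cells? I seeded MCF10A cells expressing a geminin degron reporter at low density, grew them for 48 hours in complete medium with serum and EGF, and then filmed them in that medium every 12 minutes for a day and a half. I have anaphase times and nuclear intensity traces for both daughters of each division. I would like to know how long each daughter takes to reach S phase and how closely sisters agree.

You can take the start of the reporter's rise as S-phase entry. The rise marks APC/C-Cdh1 inactivation, which can precede detectable DNA synthesis by about an hour when MCF10A cells are in their first cycle after mitogen starvation. Yours had serum and EGF throughout, and you are timing them from a division you observed. In cycling cells like these, the two events roughly coincide, so adding an offset would only inflate G1.

For each daughter, fit F(t) = a + b·t + c·max(0, t − t0) around the beginning of the sustained rise. Here a and b describe the baseline, c is the gain in slope, and t0 is onset. Keep the mitotic drop in fluorescence out of the fitting window, use the same settings for every cell, and inspect a sample of fits by eye.

G1 length is t0 minus the anaphase time. Plot each cell against its sister, and compare the differences within pairs with those between unrelated cells born at similar times. Also report how many daughters had no rise before tracking ended.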